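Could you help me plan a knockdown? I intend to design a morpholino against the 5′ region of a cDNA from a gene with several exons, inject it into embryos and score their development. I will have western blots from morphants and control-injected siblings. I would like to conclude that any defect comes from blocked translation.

Your morpholino could also block splicing, which a blot cannot distinguish. First map its target onto the genome. Targets within internal exons can cause skipping, even at the start codon. Targets spanning junctions can cause intron retention with only about 12 consecutive bases paired, though that evidence is narrow and comes from Xenopus.

At your phenotyping dose, test for both by RT-PCR on DNase-treated RNA, including control-injected siblings and reactions without reverse transcriptase. If an abnormal product is enriched, sequence it and treat your reagent as a splice blocker that may also block translation.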